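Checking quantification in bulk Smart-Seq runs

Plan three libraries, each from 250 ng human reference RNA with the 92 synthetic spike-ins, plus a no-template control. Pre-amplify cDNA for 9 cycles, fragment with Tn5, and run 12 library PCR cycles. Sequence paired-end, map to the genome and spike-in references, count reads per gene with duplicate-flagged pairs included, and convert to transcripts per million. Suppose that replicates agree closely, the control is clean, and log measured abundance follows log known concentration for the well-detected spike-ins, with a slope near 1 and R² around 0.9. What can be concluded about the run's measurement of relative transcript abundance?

I'll follow a transcript from the tube to its final count. It first has to be primed at its poly(A) tail, copied and template-switched. Non-polyadenylated RNA is mostly left behind, and long or structured molecules convert less efficiently. Pre-amplification and Tn5 then add some length and GC preferences, and transcript ends are underrepresented. The spike-ins experience these steps too, but they reach only about 2 kb and have simple sequences, so they don't test very long transcripts or ambiguous mapping. That could shift individual genes severalfold, but wouldn't overturn a trend spanning orders of magnitude.

Next, the fragments go through library PCR, and I wonder whether keeping duplicates lets PCR copies distort the counts. For that to matter, the library would need to come from few molecules or be amplified very unevenly. Here 250 ng represents roughly tens of thousands of cells' worth of RNA, and the cycle numbers are moderate. A serious bottleneck would also produce disagreement between replicates, which isn't seen. Meanwhile, abundant transcripts naturally yield independent fragments with identical ends, especially given Tn5's insertion preferences. Without molecular identifiers, removing duplicates would discard those real counts and flatten the top of the curve. Keeping them is the right choice, and the slope near 1 supports it.

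Finally, conversion to transcripts per million corrects for length and rescales each library, which suits a comparison with molar spike-in concentrations. The clean control argues against appreciable reagent contamination.

I conclude that the run measures relative abundance of polyadenylated transcripts reproducibly and approximately proportionally across the well-detected range, with no sign of overall compression. An R² of 0.9 over such a wide range still allows individual transcripts to sit roughly two- to threefold off the line, so I wouldn't trust small differences between different genes or extrapolate below that range. Those sequence-specific biases should largely cancel when the same gene is compared across samples, and the check has passed.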